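Whatever clings to a structure is counted among its contents unless the measurement can tell the two apart. Purified photosynthetic complexes illustrate this. They retain loose pigment through repeated separations, and a spectrum adds it to the pigment built into them. Unequal carryover can then pass for the effect of a mutation. Being recovered together, even after careful cleaning, does not establish incorporation.

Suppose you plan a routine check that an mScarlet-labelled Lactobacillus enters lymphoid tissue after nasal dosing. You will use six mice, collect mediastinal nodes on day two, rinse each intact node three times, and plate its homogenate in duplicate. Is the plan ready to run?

This plan also treats joint recovery as proof of being inside. The node corresponds to the complex, and bacteria on its capsule or in attached vessels to the loose pigment. A strain that merely drains there could pass the check. Another gradient can remove loose pigment, but another rinse is unlikely to clear these bacteria.

They can account for hundreds to a thousand colonies, so add microscopy before starting.

1. Assign separate mice to plating and imaging, leaving the imaging nodes untrimmed.
2. Fix in 4% paraformaldehyde, then transfer to 30% sucrose, each for 24 hours at 4°C.
3. Freeze, section at several depths, and stain for B220, CD3 and nuclei.
4. Count bacteria by compartment across entire sections, including capsule and surroundings.
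5. Report live entry only when intact bacteria in lymphoid zones accompany positive cultures.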